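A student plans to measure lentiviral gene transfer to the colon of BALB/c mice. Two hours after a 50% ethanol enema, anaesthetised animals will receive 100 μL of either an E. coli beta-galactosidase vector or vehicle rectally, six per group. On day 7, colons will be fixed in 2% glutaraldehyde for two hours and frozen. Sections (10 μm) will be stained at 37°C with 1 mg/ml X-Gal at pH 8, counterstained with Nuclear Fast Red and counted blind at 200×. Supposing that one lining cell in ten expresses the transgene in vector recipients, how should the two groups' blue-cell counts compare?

I first need to ask what could turn blue without the vector. The colon has its own beta-galactosidase, which can cleave X-Gal, but this lysosomal enzyme works best at around pH 4 and has very little activity at pH 8. The E. coli enzyme remains active under mildly alkaline conditions. To obscure the comparison, background would have to stain several percent of lining cells, and I'd expect far less with a properly buffered stain. Both groups receive ethanol, so any background associated with repair should also appear in the vehicle animals.

Gut bacteria are another possible source, since many make beta-galactosidase. However, they would give small specks or patches in the lumen and mucus. At 200×, with nuclei counterstained, I'd expect these to be readily distinguished from blue epithelial cytoplasm.

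Could fixation erase the real signal? Two hours in 2% glutaraldehyde is stronger than many lacZ protocols use, and I'd expect some loss of activity. Still, the bacterial enzyme tolerates glutaraldehyde fairly well, and the blue product accumulates throughout staining. To abolish the difference, fixation would have to push nearly every expressing cell below visibility. Missing some weak expressers is much more likely. Cutting the tissue to 10 μm before staining also gives the substrate good access to crypt cells.

So I expect vector recipients to have clearly more blue cells, approaching 10 per 100 lining cells and perhaps somewhat fewer, while vehicle recipients should have none or only an occasional one. The positive cells may occur in patches or whole crypts, so individual fields will vary, but the difference between groups should be obvious and attributable to transgene expression.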